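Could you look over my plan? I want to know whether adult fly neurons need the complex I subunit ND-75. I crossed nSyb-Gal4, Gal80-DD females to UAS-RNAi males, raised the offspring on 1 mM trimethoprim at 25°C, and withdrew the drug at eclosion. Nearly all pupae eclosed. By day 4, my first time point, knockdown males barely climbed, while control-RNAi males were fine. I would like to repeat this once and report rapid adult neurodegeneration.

That report could assign to adulthood damage done during development. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, so your males may have emerged already impaired. Successful eclosion does not exclude this.

Make your repeat a cold-reared one. Set both crosses on 1 mM trimethoprim at 18°C and leave the progeny there through pupation, about three weeks. Cooling probably reduces Gal4 output to a level the repressor can handle. At eclosion, transfer the adults to plain food at 25°C.

Test climbing on day 1 and then weekly, with at least five cohorts of 10–15 males per genotype. You are looking for flies that start level with controls and then decline. Also score a cellular consequence of losing ND-75, such as altered mitochondrial shape, in larvae raised with and without drug at both temperatures, and in day-1 and older adults. RNAi can do harm while a reporter remains undetectable.

Support for this schedule is narrow, so those checks matter for your line. If they pass, describe developmental knockdown as strongly reduced, since some may persist.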